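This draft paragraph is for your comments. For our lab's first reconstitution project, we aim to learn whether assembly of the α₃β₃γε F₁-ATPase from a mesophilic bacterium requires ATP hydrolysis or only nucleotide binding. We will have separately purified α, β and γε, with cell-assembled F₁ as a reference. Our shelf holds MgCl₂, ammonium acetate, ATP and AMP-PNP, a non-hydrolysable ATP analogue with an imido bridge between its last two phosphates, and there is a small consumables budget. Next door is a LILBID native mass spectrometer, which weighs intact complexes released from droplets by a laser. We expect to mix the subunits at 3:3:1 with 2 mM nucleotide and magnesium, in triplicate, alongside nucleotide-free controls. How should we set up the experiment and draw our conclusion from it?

Let's follow the obvious comparison, ATP against AMP-PNP against no nucleotide, to its possible outcomes. If both nucleotides give complete F₁, binding is probably enough. If only ATP does, we would be tempted to say that hydrolysis is required. But would that follow?

It would only if AMP-PNP bound and shaped the subunits as ATP does. I know that F₁ holds its nucleotides at the α–β interfaces, including three noncatalytic sites where ATP serves a structural role. The imido bridge changes phosphate geometry and hydrogen bonding, and the analogue would occupy both kinds of site. It inhibits finished F₁ well, but that doesn't show that it can bring loose subunits together. So, although results on whether AMP-PNP supports assembly differ between labs, there is a real risk of failed assembly through poor mimicry, and triplicates would simply reproduce the wrong conclusion.

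Could we omit magnesium instead? That changes binding too. ATPγS brings its own structural differences and can be slowly hydrolysed. It is cleaner to keep real MgATP and disable the catalyst. From knowledge of this enzyme, changing the β glutamate that activates the attacking water to glutamine nearly abolishes hydrolysis while preserving binding. Assuming β is recombinant, that costs primers and one more purification.

Might the spectrometer break the complex, or struggle with the salts? LILBID is fairly salt tolerant, and our cell-assembled reference in the same mixture would expose either problem, so that worry drops out.

I would therefore make the mutant and run it beside wild-type β at 3:3:1 in ammonium acetate with magnesium, with and without 2 mM ATP, in triplicate, scoring the full α₃β₃γε mass at matched times. AMP-PNP stays as a supporting arm. We should confirm by phosphate release that the mutant mixture is essentially inactive under those conditions.

If the mutant assembles about as well as wild type, and only with nucleotide, I would be fairly confident that binding suffices, whatever AMP-PNP does. If both mutant and analogue fail, hydrolysis becomes plausible but remains unproven. Let's spend the budget on the mutant and rewrite the paragraph around it.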